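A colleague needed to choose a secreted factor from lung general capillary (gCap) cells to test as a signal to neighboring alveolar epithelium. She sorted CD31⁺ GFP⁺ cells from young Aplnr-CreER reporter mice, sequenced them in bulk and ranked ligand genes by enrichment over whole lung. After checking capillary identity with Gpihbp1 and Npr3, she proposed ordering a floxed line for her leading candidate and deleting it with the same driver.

Such a library pools RNA from every collected cell in which the reporter was switched on. Most are gCap cells, but arterial and venous cells contribute too. Their share is a few percent by microscopy, which can miss the smallest branches, and is undetermined after sorting. A ligand abundant in venules could therefore rank highly, and her identity check would pass because labeled venules express both genes.

The knockout would not resolve this. The same driver deletes in those same vessels, and that minority can shape a phenotype.

Before buying mice, she should establish the ligand's source. She can split her usual population into CD157⁻ Kit-high cells and the remainder, guided by fluorescence-minus-one controls, and keep an unsplit sample. Since this panel is only a candidate, she must show that the selected cells lose Slc6a2, Amigo2 and Gja5 while retaining Aplnr. A ligand that falls alongside those vessel markers probably comes from carryover, whereas one that persists is a better gCap candidate. If the split is unconvincing, single-cell sequencing should guide her choice.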